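A fly geneticist would naturally assume that a normal-sized PCR product after transposon excision means a normal gene. Yet such a line can lack the protein, possibly through a small regulatory lesion elsewhere. In general, a screen built for obvious cases leaves a collection that overstates how obvious cases are.

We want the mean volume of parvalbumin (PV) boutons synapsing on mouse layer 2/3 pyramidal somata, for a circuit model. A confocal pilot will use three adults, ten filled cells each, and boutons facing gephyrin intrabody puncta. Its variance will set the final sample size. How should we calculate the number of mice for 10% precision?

The parts match as follows.

- The PCR screen corresponds to the gephyrin requirement.
- Large deletions correspond to large, scaffold-rich boutons.
- Discarded mutants correspond to synapses without visible gephyrin.

The pilot risks an inflated mean and the wrong population's variance. Extra mice would only make that bias more precise.

Around 20–35% of verified somatic inhibitory synapses can lack detectable gephyrin, as can about 60% of confocal PV appositions, bystanders included. Positive boutons can have nearly twice the volume. Other laboratories report mixed results, so let the pilot check this.

Select PV-positive, VGAT-positive boutons with GABA-A receptor α1 between them and the soma. Score gephyrin afterwards, compare volumes in both classes, and verify some negatives by array tomography. Calculate the number of mice from the between-animal variance for all receptor-confirmed synapses.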